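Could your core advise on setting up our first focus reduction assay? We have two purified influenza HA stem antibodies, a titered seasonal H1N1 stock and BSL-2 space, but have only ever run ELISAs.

Yes. We suggest a 96-well MDCK assay with nucleoprotein staining, which will feel much like an ELISA after fixation. Start with a virus-only pilot to find the dilution giving 100 to 200 distinct foci per well, since your existing titer may not transfer directly.

Seed about 30,000 cells per well the day before. Prepare eight threefold antibody dilutions in duplicate, starting at 100 µg/ml final, in serum-free medium. Incubate with virus for an hour at 37°C, then add 50 µl to washed, confluent cells for another hour. Include virus-only, uninfected, irrelevant IgG and known neutralizing antibody controls.

Replace the inoculum with medium containing 0.6 to 1.2% Avicel and about 1 µg/ml TPCK-trypsin. Keep antibody at matching concentrations in this overlay, because much of a stem antibody's effect can come from limiting spread, and leaving it out can make a potent antibody look weak.

After 18 to 24 hours, remove the overlay, fix with 4% formaldehyde and permeabilize with 0.2% Triton X-100. Block, then stain with anti-nucleoprotein, an HRP secondary and a precipitating substrate such as TrueBlue, since soluble ELISA TMB will not mark foci. Count using a minimum focus size set beforehand, such as five infected cells, so that blocked spread registers as inhibition. Normalize to virus-only wells and fit a four-parameter curve, repeating on three days.

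Expect EC50 values well above those from your binding ELISAs. If you lack an imager, soluble TMB and your plate reader give a workable total-infection readout. Practice washing on spare cells first, as monolayers tear easily.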